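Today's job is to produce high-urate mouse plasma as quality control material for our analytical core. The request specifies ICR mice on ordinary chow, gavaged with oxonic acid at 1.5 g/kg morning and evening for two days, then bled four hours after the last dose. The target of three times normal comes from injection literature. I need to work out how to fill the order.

Most people would dose as requested and pool the plasma. I could get an ordinary pool that way, since this oral schedule can leave urate near saline levels, whatever injections achieve. Even adding 1.5 g/kg inosine per dose gives only about 120 µM. Inhibitor alone can work in Kunming mice at 250 mg/kg orally daily for seven days, though with kidney injury. Labs get differing results, so before promising a concentration I will pilot my chosen regimen against saline at one, two, four and eight hours.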